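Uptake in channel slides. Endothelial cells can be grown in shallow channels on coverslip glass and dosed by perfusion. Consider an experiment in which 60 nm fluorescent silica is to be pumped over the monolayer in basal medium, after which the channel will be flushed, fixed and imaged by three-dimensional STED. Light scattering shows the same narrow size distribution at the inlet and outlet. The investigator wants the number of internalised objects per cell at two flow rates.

Perfuse the particles in medium supplemented with 10% serum, and assess dispersion by imaging cells in a test channel. Inlet and outlet samples reveal only what remains suspended. In basal medium, silica may accumulate on membranes as micrometre-wide clusters that survive washing, overload the photodiodes and cannot be segmented. Turning down the excitation merely sacrifices the single particles. Serum's protection is known from static cultures of one cell line, so check for distinct spots at both flow rates, and dilute the particles further if clusters remain. State with the counts that serum was present.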